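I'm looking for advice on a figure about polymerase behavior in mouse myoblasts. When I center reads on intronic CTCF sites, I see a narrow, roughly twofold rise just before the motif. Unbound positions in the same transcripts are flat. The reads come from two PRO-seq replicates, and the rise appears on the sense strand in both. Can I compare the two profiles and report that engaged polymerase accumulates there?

The standard approach is to compare averaged reads at bound and unbound sites, and its weakness appears when those reads come from ChIP. CTCF sites can release extra DNA during chromatin preparation, producing a two- to threefold bump before immunoprecipitation. Such profiles have to be judged against matched input.

Your reads come from PRO-seq, which captures nascent RNA labeled by engaged polymerase. Recovery of sheared DNA plays no part in the signal, so there is no chromatin input to divide by. Go ahead with the direct comparison.

1. Process both replicates identically. Count each read once, at the position of the nascent RNA's 3′ end, and keep the strands separate.
2. Orient windows in the direction of transcription. Make sure each control lies as far from its splice site as its CTCF partner does, and apply the same mappability filter to both.
3. Set aside windows overlapping known promoters or transcribed enhancers, where new initiation could add reads.
4. Scale each pair by its transcript's gene-body read density, so that a few highly expressed genes cannot dominate. Then average the sense-strand signal in bins and plot both profiles.
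5. For each site, subtract the signal in two flanks from that in a central window of the same total width. Compare this difference between CTCF sites and controls, obtaining a confidence interval by resampling whole transcripts.
6. Show the replicates separately, and check that each displays the familiar promoter-proximal peak.

If the rise holds, report a local accumulation of engaged polymerase, consistent with pausing or slowing. The average does not show that every site behaves this way, and showing that CTCF causes it would require removing the protein or its motif. For the figure you describe, the two directly compared profiles are appropriate.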